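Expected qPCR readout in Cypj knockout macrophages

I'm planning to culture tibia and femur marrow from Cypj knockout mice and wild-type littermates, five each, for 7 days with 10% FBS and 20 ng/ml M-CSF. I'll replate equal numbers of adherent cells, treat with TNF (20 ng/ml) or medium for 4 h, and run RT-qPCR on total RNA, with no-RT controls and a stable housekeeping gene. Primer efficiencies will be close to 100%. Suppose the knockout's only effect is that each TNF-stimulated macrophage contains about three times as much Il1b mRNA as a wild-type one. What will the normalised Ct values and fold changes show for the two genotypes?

I start by following a marrow precursor through the week. It sees M-CSF continuously, divides, matures and attaches, while most cells that cannot respond die or are washed away. Could the genotypes end up with different proportions of macrophages? To create or erase a threefold difference through dilution, one culture would need to be only about a third as pure as the other. Adherent day-seven cultures are usually roughly 90% macrophages or better, equal numbers are replated, and the stated effect leaves differentiation unchanged. I can dismiss that.

Next the cell is lifted, spun and made to reattach, which can briefly induce Il1b. If that background rivalled the TNF response, it would shrink the apparent induction. Both genotypes and their medium controls experience the same handling, though, and an overnight rest in M-CSF should let it subside. After TNF arrives, NF-κB enters the nucleus within minutes and Il1b message accumulates. It may be past its peak by four hours, but the threefold difference is stipulated for the cells being measured, and lysis directly in the well preserves it.

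With doubling each cycle, three times the template crosses threshold log₂3, or about 1.58, cycles earlier. I therefore expect the TNF-treated knockout ΔCt, Il1b minus housekeeping, to be about 1.6 lower than wild type, giving a ΔΔCt of −1.6 and a fold change of about 3. Medium-treated ΔCt values should match between genotypes, and no-RT controls should be negative or much later. As an illustration, if both have a ΔCt of 10 in medium and wild type falls to 6 with TNF, the knockout falls to about 4.4, giving inductions of 16-fold and about 48-fold. If baseline Il1b is barely detectable, the direct comparison of stimulated samples will show the threefold difference most precisely.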